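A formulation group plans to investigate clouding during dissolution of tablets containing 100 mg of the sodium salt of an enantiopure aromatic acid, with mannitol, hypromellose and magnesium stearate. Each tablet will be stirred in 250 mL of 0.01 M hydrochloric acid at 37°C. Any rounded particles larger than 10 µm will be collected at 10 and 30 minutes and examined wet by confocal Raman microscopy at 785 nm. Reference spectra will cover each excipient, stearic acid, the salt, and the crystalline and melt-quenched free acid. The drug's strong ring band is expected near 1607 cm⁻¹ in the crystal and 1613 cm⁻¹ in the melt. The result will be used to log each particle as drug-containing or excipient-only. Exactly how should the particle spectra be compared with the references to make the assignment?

What are the rounded particles likely to be? At about pH 2, the salt should convert to poorly soluble free acid, which may separate as an oil before crystallizing. Magnesium stearate can yield stearic acid, and hypromellose can form gel fragments, so shape cannot decide.

Could I simply match 1607 or 1613 cm⁻¹? Water or dissolved stearic acid could shift the band in a droplet, so I would not demand an exact position. Fortunately, none of the excipients is aromatic, and a ring band in this region indicates drug whatever its physical form. A racemic crystal missing from the references is excluded by the enantiopure material.

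Could the liquid mislead me? Water bends near 1640 cm⁻¹, but its band is broad and separable. Dissolved drug cannot exceed 100 mg divided by 250 mL, or 0.4 mg/mL, which is tiny beside the concentration in a drug-rich particle.

Could collection or the laser change the answer? Cooling or illumination might crystallize or melt a particle, but either form still contains drug. The more plausible error is a single best-match search calling a mixed particle stearic acid.

How, then, would I compare them? I would baseline-correct all spectra identically and fit each over roughly 600 to 1800 cm⁻¹ as a non-negative combination of the references plus the adjacent liquid, once with and once without the three drug forms. I would log a particle as drug-containing when a ring band at about 1600 to 1620 cm⁻¹ exceeds three times the noise and including drug also explains at least one other characteristic band. I would log it as excipient-only, within detection limits, when excipients alone leave only noise, and leave weak or unmatched spectra unassigned.

I am confident in that assignment, and less certainly expect most drug-containing particles to resemble the melt-quenched acid.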